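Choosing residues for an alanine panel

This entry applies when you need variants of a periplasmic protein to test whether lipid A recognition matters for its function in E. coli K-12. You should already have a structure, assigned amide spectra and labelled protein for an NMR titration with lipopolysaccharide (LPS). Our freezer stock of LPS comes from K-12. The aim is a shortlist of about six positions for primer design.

1. Obtain purified smooth LPS for the titration. This choice matters most. K-12 LPS is rough and may give no shifts, even in detergent, because too little is accessible. O-antigen aids dispersal whether or not the protein recognises it.
2. Put both components in the same detergent-free buffer, such as 50 mM phosphate, pH 8, with 150 mM NaCl, because mismatches also move peaks.
3. Add 0.1 mg/mL LPS and calculate intensity ratios against the blank, repeating at every dose. Whole domains sometimes disappear at 0.2–0.5 mg/mL, probably on micelles, and such losses cannot nominate individual residues.
4. While signals persist, increase to about 0.8 mg/mL, where small shifts may become measurable. Do not wait for saturation, which is not expected.
5. Score each amide as √(ΔδH² + (0.14ΔδN)²), retaining scores above twice the standard deviation to exclude background variation.
6. Select exposed residues that cluster on the full oligomer, since sites can span subunits.
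7. Check each variant's folding and binding. Shifts do not prove contact, and this procedure has been established for only one transport system and serotype.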